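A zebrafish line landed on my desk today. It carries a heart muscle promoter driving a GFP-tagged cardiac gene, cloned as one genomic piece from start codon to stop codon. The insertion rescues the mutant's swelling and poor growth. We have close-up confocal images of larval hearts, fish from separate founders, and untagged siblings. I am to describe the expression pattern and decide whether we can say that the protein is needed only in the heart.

It would be quick to copy down the promoter's known pattern, but we inserted introns too, and they can carry enhancers for other tissues. In C. elegans, a single-copy germline construct encoding an oocyte protein can also be expressed in the intestine, possibly through intronic GATA-factor sites. I do not know how often this happens in fish, so I need to check our line.

First, I will list all retained native sequence, including introns and any untranslated regions.

Second, I will scan both intron strands for sites bound by tissue-defining factors. Chance gives about 2Lp matches, where L is total intron length and p is the probability of a match at one position, given the base composition. Long introns will yield many meaningless hits.

Third, I will write down a prediction of heart plus any candidate tissues.

Fourth, and most importantly, I will image whole larvae, including a long exposure, because heart close-ups cannot reveal expression elsewhere. Yolk and gut can autofluoresce. For each tissue, I will subtract the mean of age-matched untagged siblings imaged identically and judge the remainder against their variation. Signal specific to the GFP channel that recurs in independent insertions is probably real.

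Fifth, I will look for transgene RNA in any unexpected tissue to separate local expression from imported protein. Then I will compare a version with mutated sites or synthetic introns at the same locus. If the signal persists, I will examine the promoter, untranslated regions and insertion site.

Sixth, since our claim requires confinement to the heart, I will consider a cDNA version with synthetic introns and verify its pattern too.

Rescue shows that the protein works. To assign its site of action, I must remove any extra expression and confirm that rescue persists. Whether the native gene is active elsewhere requires examining the endogenous product.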